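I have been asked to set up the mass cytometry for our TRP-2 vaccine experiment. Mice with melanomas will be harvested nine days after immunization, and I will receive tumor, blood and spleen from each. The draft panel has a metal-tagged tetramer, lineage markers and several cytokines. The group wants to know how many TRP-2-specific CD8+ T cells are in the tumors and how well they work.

I should count these cells twice, on separate aliquots, and treat neither count as the total. One aliquot gets tetramer without stimulation. The other gets 1 µg/mL peptide for five hours, with brefeldin A after hour one, and gates that admit CD3-low and CD8-low responders.

Metal tags do not change what a tetramer needs, which is enough receptors with enough affinity. Freshly primed self-reactive cells in tumors may lack either, yet still make some IFN-γ given abundant peptide. Staining losses can then outweigh cytokine losses, so IFN-γ divided by tetramer would flatter an impaired population.

After background subtraction, I will divide tetramer frequency by IFN-γ frequency. A value below one in tumor and near one in blood suggests local undercounting. For function, I will compare tissues on IFN-γ signal, TNF-α and CD107a among producers, and on tenfold peptide titrations normalized to a plateaued top dose.

The evidence for this pattern is narrow, so our own mice must show whether there is a gap. I will also digest some spleen like tumor to check for processing damage.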